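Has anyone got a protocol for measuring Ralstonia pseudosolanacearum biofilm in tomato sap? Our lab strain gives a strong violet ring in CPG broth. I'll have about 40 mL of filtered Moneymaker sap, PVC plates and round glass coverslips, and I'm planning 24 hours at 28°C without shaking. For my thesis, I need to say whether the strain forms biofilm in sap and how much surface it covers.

**Best answer:** Most people would put sap into their usual wells and blame any weak staining on poor nutrition. Do start with sap versus CPG, recording growth too, and stop there if sap gives plenty of biofilm. But this species can give poor biofilm on PVC and mere microcolonies on glass in sap, and the surface is one limit. Whether poorer growth contributes is unknown.

With the sap unchanged, carboxymethyl cellulose–dopamine on glass boosts coverage about sixfold. That comes from one strain, so compare coated and bare coverslips with yours before writing "no biofilm". Budget a week to make the conjugate.

Cover the slips with 20 mg/mL conjugate in water, plus 20 µL of 1 M NaOH per mL, overnight at 37°C. Rinse three times with water, inoculate at OD600 0.1, and incubate as planned. Draw off the culture, apply 1% crystal violet for 25 minutes, wash three times, and quantify ten or more fields per condition. Process cell-free slips of both types too, so that stained coating isn't counted as biofilm.

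Switch to coated glass if it comes out ahead after blank subtraction. If not, look into nutrients, time and flow next.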